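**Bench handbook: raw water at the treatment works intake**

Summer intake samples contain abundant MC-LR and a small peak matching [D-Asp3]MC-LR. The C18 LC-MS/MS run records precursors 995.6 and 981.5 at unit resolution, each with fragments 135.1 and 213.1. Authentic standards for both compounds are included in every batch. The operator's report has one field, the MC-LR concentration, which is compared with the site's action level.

1. Identify the compound being reported, because this decides which fragments are adequate. A separate value for minor [D-Asp3]MC-LR can be inflated by coeluting isomers that lack an Adda backbone methyl and share its generic fragments. That task requires 539.3 and 375.2. This report asks only for MC-LR. The demethylated isomers are 14 Da lighter, so the first quadrupole rejects them when it selects 995.6.
2. Integrate 995.6 → 135.1 in the normal way. This intense transition is sensitive, and those isomers contribute nothing to it.
3. Compare retention time and the 213.1 ion ratio with the MC-LR standard, so that unrelated matrix peaks are not counted.
4. Review the blank and matrix spike, since carryover and ion suppression can affect any water sample.
5. Read the concentration from the calibration curve. Dilute and reinject anything above the highest calibrant, because the response may no longer be linear there.
6. Apply any dilution or concentration factor to obtain the level in the original water, and compare it with the action level. No additional transitions are needed.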